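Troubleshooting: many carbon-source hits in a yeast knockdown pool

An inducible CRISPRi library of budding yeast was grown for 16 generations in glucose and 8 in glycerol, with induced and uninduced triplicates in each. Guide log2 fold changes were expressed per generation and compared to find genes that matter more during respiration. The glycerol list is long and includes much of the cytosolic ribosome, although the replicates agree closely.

Likely cause: Depletion need not keep pace with generations. A guide leveling off at −4 in both media scores −0.5 per generation in glycerol and −0.25 in glucose. Every replicate repeats this distortion.

Check: Plot glucose against glycerol log2 fold changes. A straight trend of slope two supports your scaling. Otherwise, correct the counts.

Fix:
1. Working in counts per million, average each medium's uninduced replicates to get baselines, b. Discard poorly covered guides.
2. Convert each induced abundance, x, to doublings: n = m + log2((x + 0.5)/b), where m is 16 or 8.
3. Align all six induced columns together with limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*.
4. Compute b × 2^(n* − m), restore the original read totals, and round. Keep uninduced counts unchanged.
5. Replot, then test the interaction in DESeq2's ~ condition * exposure. Code exposure as induced/uninduced for a slope near one, or generations of induction for a slope near two.

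Cytosolic ribosome hits should become rare. This correction has not been benchmarked and can erase real global differences, so measure key strains' growth individually.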